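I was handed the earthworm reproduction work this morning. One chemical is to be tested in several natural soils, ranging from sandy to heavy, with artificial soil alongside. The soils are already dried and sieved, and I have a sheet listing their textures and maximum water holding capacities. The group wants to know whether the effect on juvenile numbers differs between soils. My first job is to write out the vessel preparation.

I could copy the guideline's 40–60% of capacity, but that suits artificial soil. My heavy soil might be near −1,600 hPa even at 60%, holding water too tightly for worms to breed. What I need is equal matric potential.

I'll measure retention curves, find the artificial soil's suction at 55%, probably pF 1.6 (−40 hPa), and wet every soil to match. If that takes 65–80% of capacity, I'll accept it and record why. Evidence for this target is thin, so I'll check that the controls reproduce comparably.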